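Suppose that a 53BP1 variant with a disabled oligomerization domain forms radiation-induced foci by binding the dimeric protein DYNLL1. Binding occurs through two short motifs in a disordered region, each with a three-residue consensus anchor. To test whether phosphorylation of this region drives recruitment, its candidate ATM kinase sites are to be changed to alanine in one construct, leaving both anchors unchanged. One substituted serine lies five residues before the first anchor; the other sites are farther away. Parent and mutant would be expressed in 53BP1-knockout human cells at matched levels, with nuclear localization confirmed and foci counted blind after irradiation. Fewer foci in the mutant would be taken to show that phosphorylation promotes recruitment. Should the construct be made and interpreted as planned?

If phosphorylation promotes recruitment, your mutant should form fewer foci. Matched expression, confirmed nuclear localization and blind counting exclude the simplest other reasons for that result, and the knockout background removes endogenous 53BP1 as a partner. Alanines are also unlikely to cause misfolding in a region that is already disordered.

That leaves the DYNLL1 interaction, on which this variant depends. Keeping the anchors intact does not necessarily preserve it. Each motif binds as a strand of roughly eight or more residues along a groove in the dimer, with much of that strand lying before the anchor, and flanking residues help set the affinity. A serine five residues upstream sits at about the edge of this contact. Replacing it could remove a hydrogen bond or alter local conformation whether or not it is ever phosphorylated. The more distant sites are less of a concern.

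Could the second motif compensate? It might, but two motifs engaging dimeric DYNLL1 can act cooperatively, so weakening one could substantially reduce assembly, particularly with the normal oligomerization domain disabled. You would then see fewer foci from a well-expressed nuclear protein, exactly as your hypothesis predicts. The serine may prove harmless, but none of your controls would tell you, and combining all the substitutions prevents you from tracing the effect.

I would therefore change the construct, keeping that serine and mutating only the distant sites. Before interpreting the foci, check that unphosphorylated parent and mutant fragments containing both motifs bind DYNLL1 with similar affinity. Fewer foci with binding preserved would support a role for phosphorylation at those sites, whereas unchanged foci would leave the nearby serine untested.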